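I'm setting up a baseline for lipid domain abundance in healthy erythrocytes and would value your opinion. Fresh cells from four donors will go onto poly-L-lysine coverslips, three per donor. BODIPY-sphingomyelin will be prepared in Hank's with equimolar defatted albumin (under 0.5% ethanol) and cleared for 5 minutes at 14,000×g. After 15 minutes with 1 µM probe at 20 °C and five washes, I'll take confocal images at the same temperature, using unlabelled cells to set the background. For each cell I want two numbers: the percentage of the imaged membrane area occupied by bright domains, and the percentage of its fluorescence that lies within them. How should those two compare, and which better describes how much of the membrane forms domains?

The fluorescence percentage should be larger than the area percentage, and area is the better description of how much membrane forms domains.

Domains are picked out because they are brighter than their surroundings, so they must hold more than their share of the signal. For illustration, if they cover 10% of the surface and are five times as bright as the rest, they contribute 50 units against 90, or about 36% of the fluorescence. That number combines their extent with how strongly they attract the probe, and it could rise without the domains growing at all.

Could the added lipid itself be building the domains? Albumin competes for the probe during this brief labelling, and I'd roughly expect incorporation on the order of one percent of membrane lipid. That is too little material to pave much of the surface. It would have to reorganize many times its own amount of native lipid, and even then fluorescence share would exceed area share, and area would still be the measure of extent. With every donor labelled identically, I'd keep 1 µM and describe the baseline as BODIPY-sphingomyelin-enriched area at 20 °C.

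For the measurement, I'd use the flat face of each cell and exclude the rim, where membrane seen edge-on looks artificially bright. Subtract the unlabelled background, keep the domains below detector saturation, and apply one threshold rule relative to each cell's surrounding membrane. Then average cells within coverslips and coverslips within donors, giving four biological replicates.

Report area percentage as your abundance figure, with fluorescence percentage beside it to show how much of the probe signal those domains collect.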